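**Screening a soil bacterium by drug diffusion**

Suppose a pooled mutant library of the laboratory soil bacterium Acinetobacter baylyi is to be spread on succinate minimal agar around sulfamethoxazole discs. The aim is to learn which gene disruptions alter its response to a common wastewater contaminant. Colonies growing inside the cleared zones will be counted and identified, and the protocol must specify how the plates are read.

Keep the plates moist for seven days before accepting a negative result. Sulfonamide-resistant laboratory E. coli colonies emerge slowly on supplemented M63, so 48-hour scoring can miss them. This species may behave likewise.

Photograph triplicate library and parent-only plates daily from day two through seven, counting inside the 48-hour zone edge. If late library colonies clearly exceed controls, score when that excess plateaus and validate them. If both sets stay empty or overgrow, leave timing unresolved and slow mutants possible. If library colonies come early with no later excess, adopt 48 hours.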